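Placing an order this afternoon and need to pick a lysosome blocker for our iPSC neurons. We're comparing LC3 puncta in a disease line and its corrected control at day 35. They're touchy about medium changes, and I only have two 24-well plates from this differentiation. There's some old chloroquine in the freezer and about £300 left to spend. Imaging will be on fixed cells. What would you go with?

I'd order bafilomycin A1. A small vial should fit your budget and will easily cover both plates. Chloroquine can put LC3 onto swollen endolysosomes independently of autophagy, which could muddy your comparison, so leave it in the freezer.

- Make a 100 µM stock in DMSO and store single-use aliquots at -20°C.
- Start with 100 nM for four hours. To avoid a medium change, take 50 µl from each 500 µl well, mix in the drug, and gently return it. Handle DMSO controls identically.
- Spend about six wells on a pilot a few days earlier, testing vehicle, 50 and 100 nM in each line. Use the lowest dose that gives full accumulation without neurite beading.
- Run both lines with vehicle and drug, four to six wells each, on both plates if the layout allows, at the same interval after feeding.
- Fix by adding an equal volume of warm 8% PFA to the medium for 15 minutes, which helps keep neurons attached.

Compare the drug-induced increase between lines, using MAP2 to outline cells. Measure total punctate intensity too, since somatic puncta merge. Treat the result as preliminary until you repeat it in another differentiation.

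If bafilomycin is out of stock, concanamycin A works the same way, and I'd pilot it at 10 to 100 nM.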